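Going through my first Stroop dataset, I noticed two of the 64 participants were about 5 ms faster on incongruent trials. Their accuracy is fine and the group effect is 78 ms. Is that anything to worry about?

No, that's about what you'd expect in a sample of 64, and a 78 ms group effect is a perfectly ordinary Stroop result.

Each person's score is the difference between two noisy averages. With, say, 50 trials per condition and a trial-to-trial standard deviation of 150 ms, that difference has a standard error of about 30 ms. Someone with a smallish true effect can easily land just below zero, so a 5 ms reversal is no evidence that they really find incongruent trials easier.

Keep both participants in. Their accuracy is fine, and excluding people for going against the prediction would inflate your effect. Apply the same trial cleaning to everyone. If you haven't set rules yet, a common choice is to analyse correct trials only and drop responses faster than 200 ms or more than three standard deviations from that person's mean for the condition.

Then carry on with your planned analysis, reporting the mean effect with its 95% confidence interval. A plot with one dot per participant makes a good figure, and will probably show these two at the low end of a continuous spread.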